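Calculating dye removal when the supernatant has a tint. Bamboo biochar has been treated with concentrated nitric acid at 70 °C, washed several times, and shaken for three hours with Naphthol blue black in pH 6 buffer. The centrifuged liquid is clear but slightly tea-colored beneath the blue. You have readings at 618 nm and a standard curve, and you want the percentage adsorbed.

Most people would subtract a biochar-only blank, perhaps after washing the char again. Neither step makes the reading trustworthy. Nitric-oxidized char can go on releasing fragments that appear to complex the dissolved dye and red-shift it by around 35 nm. The blank cancels the brown tint, but the displaced band still reads low and mimics removal.

Withhold the percentage while you check. Shake char in plain buffer at the same dose for three hours and centrifuge. Scan this liquid, your sample and a dye-only control. Subtract the first spectrum from the second, and look for a change in peak position or shape beyond replicate scatter. The mechanism is unproven, but you can test for interference by adding known dye to the char-free extract and comparing blank-corrected spectra with your standards.

If shape and response are normal, divide the fall in concentration by the control concentration and multiply by 100. If the band is displaced, report the leaching and shift and state that the assay cannot quantify adsorption. Do not reread at the new peak, where bound dye may respond differently. Use validated chromatography, or remake the char under milder conditions and retest.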